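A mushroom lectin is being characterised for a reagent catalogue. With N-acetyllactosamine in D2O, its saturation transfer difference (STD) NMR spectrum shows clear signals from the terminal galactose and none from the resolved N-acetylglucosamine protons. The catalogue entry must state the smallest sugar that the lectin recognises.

Start from how a signal forms. Saturation passes from the protein to nonexchangeable ligand protons within about 5 Å, giving STD = (Ioff − Ion)/Ioff, where Ion and Ioff are intensities with and without protein saturation. Hydroxyl protons exchange away in D2O, and many ring protons overlap. A residue can therefore touch the protein while all its readable protons, even at the linkage, stay silent.

Now remove that residue. With excess ligand, occupancy is [L]/([L] + Kd). Losing just 1.4 kcal/mol raises Kd about tenfold. If Kd were 5 mM, occupancy at 2 mM would fall from 29% to 4%.

It follows that essential and dispensable neighbours can give the same spectrum, so you must vary the ligand. Compare N-acetyllactosamine, its linkage isomer lacto-N-biose and methyl β-galactoside, each at 2 mM under matched conditions.

- If all bind, galactose suffices.
- If only the parent binds, the neighbour and linkage probably matter.
- If only the isomer fails, suspect a clash.
- If only the glycoside fails, suspect extra contacts that tolerate either linkage.

Confirm by competition, since tight, slowly dissociating ligands can also be silent.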